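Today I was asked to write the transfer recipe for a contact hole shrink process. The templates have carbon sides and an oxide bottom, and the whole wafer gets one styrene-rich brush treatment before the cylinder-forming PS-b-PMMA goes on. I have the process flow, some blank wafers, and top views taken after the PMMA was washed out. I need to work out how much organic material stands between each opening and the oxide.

My first instinct is to allow for just the brush, but that assumes the cylinder reaches it. One brush on two materials can give two preferences: PS on the carbon and PMMA on the oxide.

Wouldn't a PMMA-loving bottom anchor the cylinder? With PS-wetting sides, it can instead recruit its own sheet of PMMA. Those chains bring their PS halves along, building a plug that acetic acid leaves behind. I could be facing tens of nanometers.

So I need blanket pieces of both materials, brushed and unbrushed, coated with lamellar PS-b-PMMA at 1.25 times its period and annealed. Provided PS is on top, islands signal PS wetting and holes signal PMMA wetting. A hot anneal weakens that proviso, so bare oxide will be my known PMMA-wetting sample.

That tells me whether a plug is likely, but its size in my templates must come from a TEM cross section. My directional oxygen time will be that thickness over the in-hole rate, plus overetch, provided the mask can spare it. After transfer, I'll strip and inspect the oxide.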